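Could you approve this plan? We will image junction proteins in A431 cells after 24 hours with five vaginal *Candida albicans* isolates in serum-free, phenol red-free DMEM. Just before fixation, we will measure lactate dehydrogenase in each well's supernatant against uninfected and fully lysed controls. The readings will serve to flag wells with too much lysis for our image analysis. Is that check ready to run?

Several isolates will share a medium picked for the host cells, and a common condition can understate the capacity of candidates that it suits poorly. Indeed, most vaginal isolates filament weakly in serum-free DMEM and do less damage than they can in RPMI-1640. Yours may well do the same.

That becomes an error only when the reading is taken to show what an isolate could do elsewhere. You are asking how much lysis occurred in the very wells that you will image. If DMEM keeps the damage low, those cells really are intact, and the low reading answers your question correctly. Run the check as written.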